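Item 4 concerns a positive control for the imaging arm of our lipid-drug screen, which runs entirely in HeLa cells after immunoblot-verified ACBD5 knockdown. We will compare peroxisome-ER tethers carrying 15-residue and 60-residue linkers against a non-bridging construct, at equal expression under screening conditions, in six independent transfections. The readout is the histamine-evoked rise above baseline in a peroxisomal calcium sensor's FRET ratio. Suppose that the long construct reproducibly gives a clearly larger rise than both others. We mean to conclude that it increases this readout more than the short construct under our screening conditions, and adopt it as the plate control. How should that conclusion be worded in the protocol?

At about 0.35 nm per residue, the linkers could extend to roughly 5 and 21 nm, although flexible chains will usually be much shorter. Calcium diffuses across either distance in microseconds, whereas the histamine response develops over seconds. Linker length therefore gives no simple prediction of the winner. Contact area, targeting and room for release channels could all favour the longer tether, so the supposed ordering is plausible.

The cytosolic volume dwarfs that of the peroxisomes, and a construct that enhanced overall ER release could raise their signal without improving local transfer. A lower resting ratio could also leave more room for a rise before the sensor saturates. Both would matter to a claim about calcium flux or optimal membrane spacing. The applicants, however, claim only a larger change in the measured ratio, which would remain true under either explanation.

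Unequal expression is the obvious unfair advantage, and it has been matched. The non-bridging construct accounts for the general burden of transfection. Residual ACBD5 or other endogenous tethers might compress the differences, but that background is common to all three arms and to the screen itself. Likewise, an effect peculiar to ACBD5-depleted HeLa cells is no defect in a control used only in those cells.

Six independent transfections are adequate for a clear, reproducible difference. If all six favoured the same member of a pair, the two-sided chance probability would be about 3%, even ignoring magnitude. A plate control must show that the assay can register an increase, and this comparison tests that directly.

Given that result, I would confidently adopt the control as proposed, with this wording: "In ACBD5-knockdown HeLa cells under screening conditions and at equal expression, the 60-residue-linker tether produced a larger histamine-evoked rise above baseline in the peroxisomal sensor's FRET ratio than the 15-residue-linker tether or the non-bridging construct across six independent transfections. It is therefore adopted as the positive plate control."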